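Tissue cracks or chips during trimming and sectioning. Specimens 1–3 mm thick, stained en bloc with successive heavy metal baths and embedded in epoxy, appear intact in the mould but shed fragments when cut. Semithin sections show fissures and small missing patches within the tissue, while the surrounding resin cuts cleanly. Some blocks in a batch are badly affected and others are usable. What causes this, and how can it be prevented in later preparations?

The likeliest cause is embrittlement from heavy metal staining, with poor infiltration next. Clean cutting of the surrounding resin argues against the knife or resin mix.

1. Overstained tissue is hard and crumbles, often from the outside. Shorten the osmium, run long baths at 4 °C, and reduce or omit heated uranyl and lead steps. A pale, crumbling rim suggests too long in a separate ferrocyanide bath, which can strip osmium and, over days at room temperature, break tissue down. Safe times vary and short baths can stain thick blocks unevenly, so test durations up to about 24 hours, checking edge and core by EM.
2. Poor dehydration or infiltration leaves a soft or holey centre, worst in the thickest blocks. Use three changes of dry acetone, then 25, 50 and 75% resin for 8 to 12 hours each and two to three days of fresh resin changes on a rotator. Spurr's resin helps stubborn specimens.
3. Cracks formed before embedding contain resin. Thiocarbohydrazide can generate gas, so rinse thoroughly beforehand and use it at room temperature, or substitute pyrogallol. Step gradually from buffer to water to limit swelling, and never let specimens dry.

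Compare semithins from good and bad blocks for these signs, then test the matching fix on a few pieces cut to equal thickness, as size differences could explain the variation within batches.

For existing blocks, leave a resin margin and trim with a glass or diamond knife in steps of 0.5 µm or less. Coating a crumbling face with fresh resin and curing overnight at 60 °C may save it.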